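Dear colleague,

A tube of amyloid-beta can be full of fibrils while thioflavin T, the dye meant to report them, barely glows. This happens when the peptide aggregates with an amphipol polymer, which possibly coats the grooves where the dye binds. It looks just like inhibition.

Likewise, a protein that binds lipids spotted on a membrane can appear not to if the membrane is blocked first. The bulky blocker possibly covers the small lipid heads. Each time, something added earlier may be keeping the probe from its target. Now consider your plan.

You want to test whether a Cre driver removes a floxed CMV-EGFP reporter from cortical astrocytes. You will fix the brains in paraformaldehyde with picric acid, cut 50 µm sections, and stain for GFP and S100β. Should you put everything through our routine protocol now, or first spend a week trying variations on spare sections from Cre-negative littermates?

Your evidence, too, will be a signal that disappears, and obstruction can produce that as well as removal can. The antibody is your dye, and the fixative is probably your coating. You could credit Cre with astrocytes that were merely hard to stain. Changing the blocking order is no answer here, because fixation comes earlier.

Take the week. In brain fixed this way, neurons can stain brilliantly while GFP-expressing astrocytes stay faint. Before blocking, give half the spare sections 15 minutes at 80°C in 0.1 M Tris, pH 8.0, with 50 mM glycine. Compare them with unheated neighbours at the same settings, with transgene-negative tissue treated both ways. If heat reveals more astrocytes and leaves that tissue blank, use it for every genotype. Interpret GFP loss only once Cre-negative astrocytes stain reliably.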